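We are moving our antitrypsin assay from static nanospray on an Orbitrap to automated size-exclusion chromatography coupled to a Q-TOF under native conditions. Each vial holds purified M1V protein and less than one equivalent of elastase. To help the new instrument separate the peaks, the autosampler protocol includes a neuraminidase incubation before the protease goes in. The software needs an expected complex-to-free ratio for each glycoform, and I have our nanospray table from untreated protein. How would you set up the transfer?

Your transfer changes the inhibitor as well as the instrument. Core fucose favors elastase complexes of sialylated M1V, apparently by positioning the outer arms, and that advantage vanishes with the sialic acids. The old table would therefore overpredict relative binding of the fucosylated form, and you might blame the column.

Plan on one expected ratio for each matching mono- and non-fucosylated pair after digestion, and establish it as follows.

1. Prepare untreated and digested vials with identical elastase doses. Run both on whichever instrument resolves them, then run the digested material on the Q-TOF.
2. Confirm complete digestion, remembering that a leftover sialic acid (291 Da) resembles two fucoses (292 Da).
3. Sum spectra across the full elution of complex and free inhibitor, and pair glycoforms 146 Da apart.
4. Compute R = complex/free and F = R(monofucosylated)/R(non-fucosylated) from at least three independent preparations.
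5. Enter a shared value when F and its uncertainty lie within your tolerance around one. If F stays high, look for residual sialylation or overlapping adducts.

Retain separate values for sialylated M1V, and validate other variants individually.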